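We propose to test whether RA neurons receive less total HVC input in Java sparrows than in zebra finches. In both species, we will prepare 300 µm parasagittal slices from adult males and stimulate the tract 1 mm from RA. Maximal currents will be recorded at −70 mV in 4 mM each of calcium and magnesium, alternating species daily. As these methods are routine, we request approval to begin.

The design applies one cutting plane to two differently built specimens, and assumes that it samples the same share of a pathway in each. Yet the share retained depends on how closely the fibers parallel the blade. The more steeply they cross the section, the sooner they are cut off. If the sparrow tract is the more oblique, its currents will be disproportionately small, and your hypothesis will appear confirmed even if the living birds are alike. The reverse arrangement could conceal a true difference.

There is already reason for concern in the zebra finch. Straight parasagittal slices reportedly sacrifice HVC-to-RA connections that survive an angled cut, probably because the axons depart from that plane despite linking nuclei at similar distances from the midline. This rests on little evidence, and whether it extends to Java sparrows needs testing.

Please add a preliminary stage. For zebra finches, seat the hemisphere's medial face on a ramp of about 26°, dorsal side down, and cut the opposite hemisphere flat. Do likewise for sparrows, including shallower and steeper ramps, since the angle may not transfer. For each species, select the plane that gives the largest maximal evoked current with comparable single-fiber currents. Then mount every hemisphere at its species' chosen angle for the main comparison.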